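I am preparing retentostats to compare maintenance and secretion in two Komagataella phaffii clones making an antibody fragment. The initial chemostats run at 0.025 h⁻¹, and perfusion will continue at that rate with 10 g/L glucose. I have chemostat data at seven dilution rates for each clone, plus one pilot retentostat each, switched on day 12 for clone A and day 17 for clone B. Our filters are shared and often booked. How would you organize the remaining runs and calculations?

Your priority is to limit and match the time before the switch. In this yeast, around a week of extra slow chemostat growth can nearly double later maintenance while lowering viability and biomass yield. Neither completing five volume changes nor adding only a few generations guarantees equal adaptation.

1. Fix a window with both ends. Volume changes equal dilution rate times hours, so seven take 280 hours. Confirm steady state and switch both clones between days 11 and 12, at matching times.

2. Reserve the filters, then work backward through the chemostat and batch phases to the inoculation date. If a filter will be busy, postpone inoculation.

3. Keep the pilots separate and do not rank the clones from them. Clone B may look worse simply because it waited. The evidence is confined to one strain and dilution rate, with no known threshold or mechanism, so find your own tolerance by replicating at least two durations with one clone.

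4. Fit each run's biomass accumulation with qS = μ/YXS + mS + qP/YPS. The rates qS and qP are glucose uptake and secretion per viable biomass, μ is growth rate, mS is maintenance, and YXS and YPS are the maximum biomass and product yields. Track viability throughout and include death, because dead cells remain in your dry weight.

5. Predict each curve from that clone's chemostat data. Regress qS − qP/YPS against μ in moving windows of three dilution rates. The intercept is mS and the slope is 1/YXS. Use the slow range where these stabilize. With negligible secretion and death, viable biomass approaches perfusion rate times feed glucose divided by mS. Your supply is 0.25 g/L per hour, so an illustrative mS of 0.005 g/g per hour supports 50 g/L, and twice that supports only 25. If a run falls short, check its chemostat duration, filter integrity and feed before blaming the clone.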